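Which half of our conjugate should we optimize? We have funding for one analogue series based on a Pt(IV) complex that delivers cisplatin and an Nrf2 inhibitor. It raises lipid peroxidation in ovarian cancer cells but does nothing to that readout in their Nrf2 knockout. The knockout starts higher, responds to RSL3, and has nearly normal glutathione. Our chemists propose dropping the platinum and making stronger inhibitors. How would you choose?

The gene you deleted helps control the cell's reductants, and your conjugate needs reduction to release either half. Nrf2 loss can lower SLC7A11, and restricted cystine import can slow Pt(IV) reduction. Even an effect caused entirely by platinum could vanish in that knockout, so you risk discarding the half that works.

Your controls leave this open. Nrf2 loss could raise the starting signal while slowing activation, and RSL3 merely excludes saturation. Normal glutathione is no guarantee, as protein cysteines can be the main reductants in living cells.

Before ordering any synthesis, do the following.

1. Dose both lines with vehicle, conjugate, cisplatin, inhibitor, and cisplatin plus inhibitor at equivalent concentrations. Read peroxidation and Nrf2 target expression. Ligand-free Pt(IV) is no substitute for cisplatin, because it also needs reducing.
2. Record baselines with fold changes. For context, measure absolute glutathione in each line and calculate depletion as 1 − treated/vehicle.
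3. Measure uptake and release in both lines, early and late, since activation may just be delayed. Total cellular platinum gives uptake. LC-MS of intact conjugate and free inhibitor gives release, as does DNA-bound platinum divided by total platinum. This step decides what your knockout means.
4. Test Nrf2-overexpressing cells, which challenge the target without starving activation. A smaller but persistent response suggests partial dependence.

If uptake or release is lower in the knockout, its silence cannot justify dropping platinum. Suspect this especially if cisplatin still works there. If both are comparable, Nrf2 dependence is supported, but pursue inhibitors alone only if the free inhibitor reproduces the effect. If it lowers Nrf2 targets without raising peroxidation, it may be a platinum sensitizer, and I would keep both halves.

Impaired activation is only a possibility so far, and groups differ on whether these complexes need glutathione. Check yours by measuring uptake and release in parental cells after buthionine sulfoximine.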